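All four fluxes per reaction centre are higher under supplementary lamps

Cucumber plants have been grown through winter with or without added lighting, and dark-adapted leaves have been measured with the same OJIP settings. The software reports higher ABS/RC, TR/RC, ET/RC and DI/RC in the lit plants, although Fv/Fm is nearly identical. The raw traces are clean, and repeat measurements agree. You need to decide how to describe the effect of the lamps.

**Possible cause.** All four outputs share one slope estimate, which treats photosystem II units as unconnected. Plants in dimmer light may transfer more excitation from closed centres to open ones. Their fluorescence then starts rising more slowly, and all four fluxes read too low together. Repeating the measurement repeats the bias.

**Remedy.** Export F50, F100 and F300 (at 50, 100 and 300 µs), FJ (at 2 ms) and the peak Fm. Make sure that the software uses F50 as its origin. For every leaf, work out:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

Recheck any trace giving a negative or extreme C. Multiply each leaf's fluxes by its own 1 + C, then repeat the statistics.

**Interpretation.** Similar C values in both treatments leave the original comparison standing. Higher C in the unlit plants can shrink, erase or reverse the gap. Show both sets of results, and identify conclusions that depend on the connectivity model. The correction has had little independent validation, so see which set better matches chlorophyll content and CO₂ fixed per absorbed photon.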